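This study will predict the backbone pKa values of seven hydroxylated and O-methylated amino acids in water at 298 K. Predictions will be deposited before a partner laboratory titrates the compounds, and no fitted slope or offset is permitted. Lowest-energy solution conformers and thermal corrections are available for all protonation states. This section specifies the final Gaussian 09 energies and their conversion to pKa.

The conventional choice, IEF-PCM with UAKS cavities, can overestimate unfitted values by a couple of units, apparently in part through its handling of electron density outside the cavity. We will therefore use D-PCM with explicit escaped-charge compensation, anticipating a root-mean-square error lower by half a unit or somewhat more.

Single points will specify `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` and the PCM options `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Because the improvement depends on compensation, any output lacking it will be rerun, as will any lacking cavitation, dispersion or repulsion terms. The cavity and basis will remain fixed, since the empirical radii may transfer poorly.

Water and hydronium will be calculated identically. Thermally corrected free energies for HA + H2O → A⁻ + H3O⁺, in kcal/mol at 1 M, will give pKa = ΔG/1.364 − 1.74.

Before deposition, we will check that autoionization gives pKw = ΔG/1.364 − 3.48 near 15–16. As support for the protocol is limited, we will also report signed errors by group for serine and threonine, without adjusting the predictions.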